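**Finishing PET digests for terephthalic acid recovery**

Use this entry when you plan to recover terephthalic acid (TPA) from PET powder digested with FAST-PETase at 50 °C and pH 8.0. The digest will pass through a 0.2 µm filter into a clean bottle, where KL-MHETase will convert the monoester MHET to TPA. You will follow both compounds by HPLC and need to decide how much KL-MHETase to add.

1. Measure MHET in the filtrate, since that sets the work remaining.
2. Add enough KL-MHETase to clear it. This enzyme can slow early breakdown when it shares a vessel with solid PET, an effect that varies between labs and should be checked in such reactions against a helper-free control. Here, filtration has removed the plastic, leaving no depolymerization to slow.
3. Incubate and repeat the HPLC, because leftover MHET would contaminate the product.
4. If MHET remains, give it more enzyme or time. Once it is gone, recover the TPA.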